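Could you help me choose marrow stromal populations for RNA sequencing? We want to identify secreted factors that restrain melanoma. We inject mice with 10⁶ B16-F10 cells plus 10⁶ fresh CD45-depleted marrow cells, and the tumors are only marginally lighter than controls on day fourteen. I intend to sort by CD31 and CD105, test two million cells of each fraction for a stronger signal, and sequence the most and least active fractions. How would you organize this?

Establish a working dose before you sort, because your sequencing comparison depends on correctly calling fractions active or inactive. Fresh stroma can suppress clearly at one cell per ten tumor cells, yet barely at parity and undetectably at twice the tumor number. Doubling your dose could erase the effect you want to explain.

First, keep 10⁶ melanoma cells and compare unfractionated stroma at ratios of 0, 0.1, 1, and 2, with 0.1 as the primary test. Use about twelve mice each and weigh tumors on day fourteen. Findings vary between laboratories, so verify the best ratio in an independent run.

Next, test your fractions at that working dose, alongside unfractionated stroma, tumor alone, and an equal number of CD45-positive cells. CD31-negative cells, particularly those also lacking CD105, are the likeliest suppressors, while CD31-positive cells are a plausible inactive comparator.

Finally, sequence freshly sorted fractions whose activity you have established. Stromal cells become scarce in the tumor within days and probably act early, so cells recovered at two weeks may be less informative.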